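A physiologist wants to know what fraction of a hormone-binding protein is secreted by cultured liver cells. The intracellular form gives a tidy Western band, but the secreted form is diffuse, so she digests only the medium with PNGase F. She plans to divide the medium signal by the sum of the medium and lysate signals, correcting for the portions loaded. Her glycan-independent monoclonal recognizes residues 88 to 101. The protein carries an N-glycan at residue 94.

Measure both fractions with an antibody that binds far from any glycan and is validated on digested protein. The reason follows from how bands arise.

Within the linear range, signal equals amount times recovery times recognition. Let M and L be the amounts in medium and lysate, and let r be recognition after digestion relative to before. With equal recovery:

Apparent secreted fraction = rM / (rM + L).

This equals the true fraction only when r is one. However, PNGase F turns glycosylated asparagine 94 into aspartate, placing a negative charge inside her epitope. Even if 94 is not a critical contact, r may approach zero, making efficient secretion look like complete retention. Glycan independence says nothing about this substitution.

Such loss is sparsely documented and its mechanism unproven, so estimate r directly. Blot equal treated and untreated portions, then divide the monoclonal's treated-to-untreated signal ratio by the distant antibody's ratio. Confirm recovery by staining, with an enzyme-only lane alongside. EndoH preserves the asparagine and may preserve detection, but it will not remove complex glycans.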